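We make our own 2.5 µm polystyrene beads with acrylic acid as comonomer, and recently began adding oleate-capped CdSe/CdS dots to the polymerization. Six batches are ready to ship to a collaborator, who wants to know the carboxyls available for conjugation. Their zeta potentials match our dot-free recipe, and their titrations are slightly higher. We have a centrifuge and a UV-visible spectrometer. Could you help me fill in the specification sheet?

Your collaborator needs a value measured on the luminescent batches. Even dots added during synthesis can finish at the surface and cover carboxyls, with no change in zeta potential, while their oleate apparently inflates titration. Losing a third or more is plausible, although evidence for any fixed correction is slim.

Screen all six beside dot-free beads, in replicate, with toluidine blue. Stain in 3 mM dye at pH 8 for 20 minutes, wash until colorless, and extract with 1% SDS for 30 minutes. Read the supernatant at 632 nm, then wash, dry and weigh the pellet. Assuming one dye per carboxyl, nmol/mg is 10⁶ × net absorbance × mL/(50,000 × path in cm × mg).

This bulky dye tends to read low, so preferably base the specification on actual coupling. Activate 5 mg with excess EDC/sulfo-NHS for an hour at pH 5, saturate with N-APPA overnight at pH 8, and wash. Following 45 minutes in 4 mM TCEP, pool the supernatant and two washes, read at 343 nm, and substitute 8,000 for 50,000. List the result as small-amine capacity, an upper limit for biomolecules.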